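Dear Student,

One kind of cell-free translation mixture is built to work only when it makes a particular kinase for itself. Leaving out the purified kinase ought to ensure this, but other ingredients carry it as an impurity. Background stays high until those ingredients are cleaned or omitted.

Neurophysiologists meet something similar. Supplying nitric oxide to a snail neuron in intact tissue does little, probably because its neighbours already release plenty. Inhibit their synthesis and the response returns. In neither field does "none added" mean "none present". Now consider your proposal.

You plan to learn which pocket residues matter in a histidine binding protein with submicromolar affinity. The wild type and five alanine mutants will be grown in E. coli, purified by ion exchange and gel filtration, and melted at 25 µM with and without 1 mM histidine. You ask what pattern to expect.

Your wild type resembles those translation ingredients: it looks pure but probably brings a passenger from the host. Like the neuron, it may then have little response left to give. Weakened mutants should lose their histidine more readily, so they might shift more than the wild type, and you could conclude that damaging the pocket improves binding. No inhibitor will help, since the histidine would already be aboard.

I would once have argued from equilibrium theory that a millimolar excess must show something. Yet a binding protein can stay flat with its real ligand and move about 10 °C after exhaustive dialysis. Put all six separately through four changes of vigorously stirred buffer. Look for a fall in baseline melting temperature, which would support removal, and repeat the histidine comparison before calling any variant inactive.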